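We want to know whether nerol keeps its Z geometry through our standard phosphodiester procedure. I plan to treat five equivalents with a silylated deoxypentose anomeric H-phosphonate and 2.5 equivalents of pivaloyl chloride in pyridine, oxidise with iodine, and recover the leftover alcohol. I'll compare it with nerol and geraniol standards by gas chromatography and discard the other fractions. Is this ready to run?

Your solvent is also a potential reactant, and being everywhere can make up for being weak. With such sugars, pyridine can replace the activated anomeric phosphorus group, diverting much of the material into a glycosyl pyridinium salt. Someone who wanted the diester would use 2,6-lutidine for both steps.

That diversion may well happen in your flask, but you are measuring only the isomer ratio of the leftover alcohol. Nerol is in excess, so there will be some to recover whatever becomes of the sugar, and it will have met exactly the conditions that you want to test. Run it as written.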